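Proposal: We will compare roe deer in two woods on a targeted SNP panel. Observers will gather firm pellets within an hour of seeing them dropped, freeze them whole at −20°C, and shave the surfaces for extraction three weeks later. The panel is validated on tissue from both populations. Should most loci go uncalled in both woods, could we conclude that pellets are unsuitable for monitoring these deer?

Review: The obvious objection is that the panel might not suit these populations, but its validation on their tissue answers that.

My concern is that the material you want is a thin coat on a mass of something else, and you intend to recover it with a blade. Cutting probably samples such a coat incompletely and brings along whatever lies beneath, whereas rinsing can reach all of it and leave the bulk behind.

Here the coat is deer cells, and the bulk is digested forage with its inhibitors. Fresh koala pellets that are frozen and shaved lose roughly two thirds of their loci, although washed ones perform nearly as well as tissue. That is only grounds for suspicion in deer, but it means that poor calls could condemn your preparation without telling you much about pellets. You might abandon a workable survey.

Please add a pilot in which pellets from the same deer are either shaved as proposed or washed at collection. For the wash, shake one pellet in a roomy tube holding the kit's starting volume of lysis buffer, without breaking it. Remove the pellet, freeze the liquid promptly at −20°C, and extract from that liquid alone within a month. Compare the fraction of uncalled loci in each sample, and check agreement between replicate pellets. If the koala pattern holds, the washes should have far fewer gaps, and you should use them for the survey.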